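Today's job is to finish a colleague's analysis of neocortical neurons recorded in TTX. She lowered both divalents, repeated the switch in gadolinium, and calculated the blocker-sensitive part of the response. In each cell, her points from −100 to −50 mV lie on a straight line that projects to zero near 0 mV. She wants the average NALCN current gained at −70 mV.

Can I simply read off the resting value? That fails when low divalents also recruit a Gd³⁺-sensitive outward current, which offsets NALCN near rest and forces a rough extrapolation from −100 mV. But such a current would bend these plots and pull their reversal well negative of zero. Hers are straight and point to NALCN's own reversal potential, so direct measurement is adequate.

I'll take each cell's low-minus-normal change at −70 mV, less the change in gadolinium, and send her the mean with its confidence interval.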